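A prostate gland stripped of its muscle coat looks, at a glance, like invasive cancer. In mice with MYC-driven tumours, that glance often misleads, because the coat goes while the lesion is still contained. Pathologists must also establish that the outer basal cells are gone and that tumour has entered neighbouring tissue.

Whenever a sign arrives ahead of an event, some specimens will show the sign alone.

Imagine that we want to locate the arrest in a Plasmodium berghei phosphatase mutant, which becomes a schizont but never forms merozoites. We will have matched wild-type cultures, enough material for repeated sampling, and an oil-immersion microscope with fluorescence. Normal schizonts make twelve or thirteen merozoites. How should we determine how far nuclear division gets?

We too are staging an unfinished process, where a forerunner can make things seem further along than they are. You will want to count Hoechst spots. But just as muscle loss precedes invasion, chromosome segregation precedes division of the nucleus. Several spots may lie within one envelope, so you could blame segmentation alone and miss a failed final division.

Make Giemsa smears every two hours until after controls mature. At the late point, also stain an aliquot with Hoechst 33342 for ten minutes at 37°C. Tally "Giemsa nuclei" and "Hoechst foci" separately, comparing the share above ten with controls, and measure DNA by flow cytometry. Normal DNA and plentiful foci with few nuclei suggest that the last division fails. Giemsa can merge adjacent nuclei, so image the envelope before asserting it.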